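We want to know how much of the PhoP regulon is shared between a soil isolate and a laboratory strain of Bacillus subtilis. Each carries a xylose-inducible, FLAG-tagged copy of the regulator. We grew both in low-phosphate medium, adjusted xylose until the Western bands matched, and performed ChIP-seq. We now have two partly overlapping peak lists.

A peak arises from occupancy, which depends on a site's affinity for each form of the regulator. With total abundance T and phosphorylated fraction f, cells contain fT phosphorylated and (1 − f)T unphosphorylated protein. Matching Westerns fixes only T, while f can differ about fivefold between strains. Because the forms may favor different sites, either list can have gaps.

It follows that you must measure f and vary T. Run replicated ChIP-seq on both strains at a low dose giving clean peaks and at about four times that dose, with untagged and uninduced controls. At each dose, resolve cold, unboiled extracts on Phos-tag gels and calculate f = shifted/(shifted + unshifted).

Using identical thresholds, count a site as shared if each strain passes at either dose. Compare each site's enrichment alongside f, treating promoters and other locations separately. Counts cannot measure activity, since low phosphorylation can weaken promoter peaks while adding others.

Support is limited and laboratories' results are mixed, so check which sites change in a kinase-deficient mutant of the more phosphorylated strain.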